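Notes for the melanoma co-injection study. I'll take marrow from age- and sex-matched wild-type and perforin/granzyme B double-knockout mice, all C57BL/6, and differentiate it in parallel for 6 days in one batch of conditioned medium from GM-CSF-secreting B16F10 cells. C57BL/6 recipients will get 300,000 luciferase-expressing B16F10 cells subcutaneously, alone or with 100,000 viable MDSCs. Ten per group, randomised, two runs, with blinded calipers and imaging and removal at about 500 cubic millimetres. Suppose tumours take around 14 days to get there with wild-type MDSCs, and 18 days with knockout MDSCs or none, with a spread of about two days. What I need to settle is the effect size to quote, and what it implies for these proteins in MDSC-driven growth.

I'll first consider what travels into the mouse with the cells. Residual GM-CSF or serum from the conditioned medium could alter early inflammation, and adding 100,000 cells could itself help a tumour establish. But knockout MDSCs bring the same material and give the same 18 days as tumour alone, so neither plausibly explains the acceleration. Luciferase immunogenicity and imaging procedures are likewise shared by all groups.

I also wonder whether knockout marrow makes a different sort of MDSC, with altered subsets, arginase or nitric oxide synthase. To explain this result, such a difference would have to erase essentially the whole growth advantage independently of the missing proteins' activity. Neither protein is a recognised requirement for GM-CSF-driven differentiation, and the background, medium batch and viable dose are matched. I consider that unlikely, though a subset profile would be useful supporting information.

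I would quote tumours reaching 500 cubic millimetres four days earlier with wild-type MDSCs than with knockout MDSCs or none, which is about 22% less time. Taking the spread as a standard deviation, that is about two standard deviations, with a rough 95% interval of two to six days for ten per group, or 2.7 to 5.3 days if the runs pool to twenty. The knockout cells show no detectable benefit, although an effect of a day or two remains possible. This supports MDSC perforin, granzyme B or both being required for most or all of the growth promotion in this co-injection model. The double knockout cannot tell me which protein matters or what it acts on.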